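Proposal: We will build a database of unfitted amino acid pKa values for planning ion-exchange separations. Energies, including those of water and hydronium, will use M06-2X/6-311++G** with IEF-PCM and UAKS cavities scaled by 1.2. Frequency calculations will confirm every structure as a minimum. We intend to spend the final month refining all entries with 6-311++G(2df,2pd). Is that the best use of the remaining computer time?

Review: Many referees would want the month reserved for weeding out saddle points, but your frequency checks cover that.

What the schedule overlooks is that it refines the description of the molecule while leaving its empirical border with the surroundings untouched. When some charge lies over that border, and more in one state than another, the resulting error belongs to the model. Extra numerical effort need not reduce it, and can upset the balance under which the border was calibrated.

The border in your work is the UAKS cavity, which anions and zwitterions overrun most. IEF-PCM can leave these pKa values about two units high, probably through its treatment of that density. The larger basis may raise them further, since with D-PCM it tends to raise and worsen predictions, probably because the radii were fitted with small bases. You would spend a month on entries that steer users towards buffers that are too alkaline.

Cancel the basis enlargement and schedule D-PCM single points with explicit escaped-charge compensation. Expect a root-mean-square error about 0.5–1 unit below that of IEF-PCM. Reuse the geometries and thermal corrections, and run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` in Gaussian 09 with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The benefit hinges on that last keyword. Begin with water autoionization, where pKw = ΔG/1.364 − 3.48, with ΔG in kcal/mol, should give about 15–16, and then process the database with identical settings.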